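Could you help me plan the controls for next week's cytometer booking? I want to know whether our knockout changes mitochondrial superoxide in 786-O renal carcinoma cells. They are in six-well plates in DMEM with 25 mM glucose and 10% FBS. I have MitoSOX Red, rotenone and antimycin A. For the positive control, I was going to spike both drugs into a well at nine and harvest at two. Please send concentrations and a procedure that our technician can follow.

Make one important change: move the control well into glucose-free medium when you add the drugs. Glycolytic cells like yours may show hardly any response to five hours of these inhibitors in growth medium, however generous the dose. Removing glucose does little alone, but together with the drugs it can raise fluorescence sharply. The likely, unproven reason is that glucose sustains ATP and the NADPH used by antioxidant systems.

Here is the procedure for your technician.

1. Leave the cultures in their normal DMEM until that morning.
2. Make up glucose-free DMEM with the usual glutamine and cystine and 10% dialyzed FBS. Regular FBS would put back around 0.5 mM glucose.
3. Add rotenone to 0.5 µM and antimycin A to 100 µM. That is a lot of antimycin, so include 1 and 10 µM wells and adopt the lowest that works.
4. Aspirate, rinse twice with warm PBS, and apply the treatment medium.
5. Incubate for 4–6 hours, with an earlier harvest as well if SLC7A11 is high. Such cells can die of disulfidptosis within that window.
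6. Stain for 30 minutes with 5 µM MitoSOX in glucose-free solution, which rules out standard HBSS. Use less dye if the staining is not mitochondrial.
7. Wash and run the samples promptly with a spectrally compatible viability dye.

Reports from different labs are mixed, so use this booking to check four conditions: vehicle with glucose, drugs with glucose, vehicle without glucose, and drugs without glucose. Their live-cell medians will tell you whether withdrawal is needed. Keep the earliest harvest that gives clear separation.

Later, verify specificity by overexpressing SOD2, which should remove most of the induced fluorescence. Starved cells may die regardless, so do not read death as a sign of superoxide.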